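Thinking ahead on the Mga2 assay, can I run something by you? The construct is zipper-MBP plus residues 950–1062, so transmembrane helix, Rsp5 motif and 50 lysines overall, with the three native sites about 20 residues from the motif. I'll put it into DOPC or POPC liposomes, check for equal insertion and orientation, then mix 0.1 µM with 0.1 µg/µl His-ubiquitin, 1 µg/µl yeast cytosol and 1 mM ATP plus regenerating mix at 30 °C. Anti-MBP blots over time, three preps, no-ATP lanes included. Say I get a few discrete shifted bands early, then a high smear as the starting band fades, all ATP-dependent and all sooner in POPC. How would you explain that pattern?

I'd read that as progressive ubiquitylation of your construct, running faster in the more saturated POPC membrane. The early bands are species carrying one, two or three ubiquitins, at about 8.5 kDa each. As chains extend and more sites are used, they merge into a high smear and the starting band is consumed. The ATP dependence fits ubiquitin activation by E1.

With crude cytosol and 50 lysines, I did wonder about background modification of MBP or activity from other ligases. But both reactions have the same tag and cytosol, so indiscriminate labelling should be similar in each and would tend to blur the difference. The motif also recruits Rsp5 right beside the native lysines, favouring them. Some ubiquitin may land on the tag, but that wouldn't undo the lipid comparison.

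Given equal insertion and orientation, the likely explanation is that the transmembrane helix senses tighter packing in POPC and makes the adjoining region a better substrate. Use the early loss of the unmodified band across your three preps to quantify the difference.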